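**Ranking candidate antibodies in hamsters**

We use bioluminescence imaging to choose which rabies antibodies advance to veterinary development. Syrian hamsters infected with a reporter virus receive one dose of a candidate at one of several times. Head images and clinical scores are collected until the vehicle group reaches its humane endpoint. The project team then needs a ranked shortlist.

A shortlist drawn up when the vehicle group dies can reward antibodies that merely postpone encephalitis. In mice, virus can return two to three weeks after a dose and kill immunocompetent animals over two months after infection. Results differ among labs and may not transfer to hamsters, so check the time course here.

1. Rank candidates on survival after several months, because early health cannot distinguish temporary suppression from lasting control.
2. Image the injected limb, spine and head throughout. Virus may persist outside a dark brain, and new brain signal can precede illness by days.
3. Keep dosing times separate. Earlier treatment generally works better, but that order needs confirming.
4. Determine each half-life in hamsters. The share remaining is 0.5^(days since dosing/half-life), and relapse can begin well before the antibody is gone.
5. Compare finalists with equally neutralizing, Fc-disabled versions, because survival can depend heavily on effector functions.
6. Test survivors' tissues by quantitative RT-PCR, because imaging misses low burdens and healthy animals can retain viral RNA for months.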